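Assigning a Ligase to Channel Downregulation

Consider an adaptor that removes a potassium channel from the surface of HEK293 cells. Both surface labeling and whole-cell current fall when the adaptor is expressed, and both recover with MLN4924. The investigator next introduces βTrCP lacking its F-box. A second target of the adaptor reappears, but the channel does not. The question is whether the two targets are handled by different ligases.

These observations cannot decide the matter. Dominant-negative βTrCP sometimes rescues only one of two dependent targets, regardless of dose, although how often is unknown. Delete both βTrCP paralogs, verify every allele, and reintroduce each individually, because an adaptor may favor one. A requirement is established when channel suppression weakens after deletion and returns on reintroduction. In each line, also compare the intact adaptor with a variant unable to bind the ligase. They should behave alike in the knockout, unless the mutation disturbs other interactions too.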